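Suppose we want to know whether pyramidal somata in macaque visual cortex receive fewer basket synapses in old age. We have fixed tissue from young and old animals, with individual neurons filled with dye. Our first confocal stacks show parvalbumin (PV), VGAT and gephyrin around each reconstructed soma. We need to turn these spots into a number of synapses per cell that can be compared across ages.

The boutons touching a soma comprise S true synapses and B bystanders, so counting appositions gives A = S + B. If gephyrin is detectable at a fraction f of true synapses, requiring it gives G = fS, ignoring chance overlap.

In mouse neocortex, f is roughly 0.65–0.8, and G/A may be only 0.4 with confocal intrabody imaging. Detection favours large boutons, so G is also a biased sample.

Comparing ages gives G(old)/G(young) = [f(old)/f(young)] × [S(old)/S(young)]. A fall in gephyrin therefore looks like synapse loss. Because f varies with cell and method, no constant corrects it.

We must instead estimate S independently. With gephyrin hidden, find every touching PV/VGAT bouton, checking sensitivity to the size cutoff. Keep those with GABA-A receptor α1 staining between bouton and soma, setting distances against shifted-channel controls. Score gephyrin afterwards through all planes, and report A, S and f per cell and animal.

The mouse evidence is thin and other laboratories' results are mixed. Calibrate in macaque by checking gephyrin-negative contacts with serial electron microscopy.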